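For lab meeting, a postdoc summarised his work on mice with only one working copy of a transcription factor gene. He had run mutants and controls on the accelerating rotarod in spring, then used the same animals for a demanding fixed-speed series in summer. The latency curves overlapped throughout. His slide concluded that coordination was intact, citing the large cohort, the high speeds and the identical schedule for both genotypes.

Reusing a cohort and matching its schedule is standard practice, but equal exposure does not ensure equal benefit. Impaired mutants may learn enough in a few accelerating sessions to match controls across a whole fixed-speed series. Neither more mice nor faster rotation rules out that bias, and the learning may have survived until summer.

His slide should say that no difference was detected in previously trained mice, and that a compensated deficit remains possible.

He should then test naive littermates at the same age. If all have been used, he should list their past trials and introduce a rod that rapidly reverses direction, alongside a repeat of the familiar series to check for age-related decline. He should view the data by sex and trial, because a deficit may be brief.

If mutants struggle only when naive or on the reversing rod, compensation is plausible, though reversals add difficulty as well as novelty. If they perform normally, his conclusion gains support. The evidence for masking comes from a single line, so either outcome is possible.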